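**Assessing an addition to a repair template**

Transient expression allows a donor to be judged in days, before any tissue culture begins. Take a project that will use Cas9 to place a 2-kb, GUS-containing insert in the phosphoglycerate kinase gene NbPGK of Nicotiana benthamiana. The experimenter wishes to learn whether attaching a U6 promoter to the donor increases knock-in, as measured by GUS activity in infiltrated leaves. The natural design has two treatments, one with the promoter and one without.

The design needs three treatments, because the promoter's effect depends on its position. In this assay, U6 at the right end of the donor increases signal roughly fourfold, even with a 2-kb insert. At the left end it produces no detectable increase. A two-treatment experiment can thus reach opposite verdicts according to where the promoter happens to be cloned.

Prepare a promoterless donor, one with forward-facing U6 on the left, and one with reverse-facing U6 on the right. Give all three the same 1-kb arms, in-frame intron-containing reporter and pair of flanking guide sites, and make synonymous changes at guide sites inside the arms. Carry them in a common Cas9 and guide vector.

Infiltrate four- to six-week-old plants with Agrobacterium at OD600 0.8. After two days, assay a pool of three leaves from each plant and divide by the promoterless value. Perform three independent experiments.

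Expect a ratio near one for the left placement and near four for the right. Take the higher-scoring donor into regeneration, and sequence both junctions in the resulting plants.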